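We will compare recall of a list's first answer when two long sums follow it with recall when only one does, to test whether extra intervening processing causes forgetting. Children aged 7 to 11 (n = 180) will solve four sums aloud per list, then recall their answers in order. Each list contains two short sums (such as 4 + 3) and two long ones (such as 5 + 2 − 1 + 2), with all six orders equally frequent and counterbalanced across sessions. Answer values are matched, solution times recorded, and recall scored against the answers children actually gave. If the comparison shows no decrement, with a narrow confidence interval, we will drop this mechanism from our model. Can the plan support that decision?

Several possible objections are already met. Matching answer values removes differences in the numbers to be remembered, scoring against the children's own answers separates arithmetic errors from forgetting, and solution times will show whether long sums really add processing. The first answer is always recalled first, which limits output interference, and 180 children tested in both conditions could well give a narrow interval.

The rule of two short and two long sums keeps total work constant, but it also determines which sum produces the target answer. If two long sums follow, the first must be short. If only one follows, the first must be long. The comparison is therefore between a short sum's answer followed by more processing and a long sum's answer followed by less. Counterbalancing cannot separate these, because the link holds in all six orders.

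Would that matter for a null result? Solving 5 + 2 − 1 + 2 generates the running totals 7 and 6, which can compete with 8 at recall, whereas 4 + 3 generates no intermediate total. A long sum's answer may therefore be harder to recall, and that handicap would fall entirely on the condition predicted to do better. Extra effort might instead strengthen the memory, but this comparison cannot tell which happens. A real cost of intervening processing could be cancelled, leaving a precise estimate near zero. Adjusting for solution times would not remove competition between totals, and using the second answer would confound what follows it with what precedes it.

As it stands, the plan cannot justify dropping the mechanism. I would let list composition vary, crossing the first sum's length with whether one or two of the remaining three are long, and base the decision on comparisons between lists that begin with the same type of sum.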